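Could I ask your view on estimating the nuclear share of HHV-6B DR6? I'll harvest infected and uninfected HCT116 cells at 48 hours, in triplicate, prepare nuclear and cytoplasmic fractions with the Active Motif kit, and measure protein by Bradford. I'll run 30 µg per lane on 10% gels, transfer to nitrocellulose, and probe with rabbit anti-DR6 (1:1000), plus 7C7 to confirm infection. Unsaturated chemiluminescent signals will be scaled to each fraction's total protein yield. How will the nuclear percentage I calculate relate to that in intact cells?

It could be higher or lower than the true share, and as planned you won't be able to tell which. Scaling to total yield is right, since it corrects for 30 µg representing different numbers of cells in each fraction. But it assumes that DR6 ended up in the correct tube.

I'm thinking mainly about the nuclear pellet, which also collects unlysed cells and adherent cytoplasm. If, say, 15% of the cytoplasm carries over, a wholly cytoplasmic protein reads as 15% nuclear. Conversely, soluble nuclear protein can leak during hypotonic lysis, and tightly bound protein can remain in the discarded pellet. Infection may alter all of this. Triplicates would repeat the bias, and neither uninfected cells nor 7C7 measures it.

So I'd probe the same fractions for tubulin, calnexin, a soluble nuclear protein and histone H3, scale them identically, and run the residual pellet too. If the markers separate cleanly, little DR6 remains in the pellet, and its nuclear share clearly exceeds tubulin's and calnexin's, your percentage is a reasonable estimate.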